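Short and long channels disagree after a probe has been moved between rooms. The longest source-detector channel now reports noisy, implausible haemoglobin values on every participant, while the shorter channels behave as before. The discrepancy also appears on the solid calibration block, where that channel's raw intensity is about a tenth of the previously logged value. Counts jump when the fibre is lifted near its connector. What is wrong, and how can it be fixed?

The long channel's fibre has most likely cracked near its connector during the move. Low intensity on the block puts the fault in the hardware, and lifting the fibre probably brings the broken ends back into line. With only a tenth of the light, an already weak channel gives mostly noise.

A loose or dirty connector is the other candidate, and is worth trying first. With the sources off, unplug it, inspect the end face, clean it as the manufacturer directs and reseat it. If block counts return to the logged value and hold steady during gentle flexing, you're done.

Otherwise, swap in a matching good fibre. If that restores the counts, replace the original or have it reterminated. If it doesn't, the instrument's socket needs servicing. A probe with fixed fibres will have to go back whole. Raising the gain or taping the fibre in a favourable position won't give reliable data, because any movement will mimic a haemoglobin change.

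After repair, warm up, recalibrate and log the new intensity. Add strain relief, and coil the fibres loosely for future moves.

Exclude that channel from recordings since the move, along with any saturation values calculated from it. You may be able to reprocess using the shorter channels, though they sample less deeply.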